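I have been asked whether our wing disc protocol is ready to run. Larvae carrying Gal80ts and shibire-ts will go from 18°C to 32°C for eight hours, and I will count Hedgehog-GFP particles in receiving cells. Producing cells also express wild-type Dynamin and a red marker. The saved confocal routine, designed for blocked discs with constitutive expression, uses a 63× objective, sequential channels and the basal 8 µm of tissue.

The obvious fear is that losing Dynamin will disable the source, but those cells have a wild-type supply. I am less comfortable borrowing a viewing window from tissue with a different past. A long-filled system shows where material ends up after accumulating and shifting about, which need not be where the first deliveries appear.

Our routine suits discs that already hold a gradient, whereas mine will start empty. Under the block, constitutive Hedgehog gathers on basal membranes, perhaps because old protein redistributes or because there is more of it. Hedgehog switched on with the block lacks that layer and forms puncta weighted towards the apical side. I would catch a few basolateral ones and wrongly report that little protein leaves the source.

So the routine needs changing. I will scan the full depth, lumen included, in 0.5 µm steps, and pick display planes from XZ projections. I will add unblocked and constitutive controls, plus uninduced discs for setting particle thresholds.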